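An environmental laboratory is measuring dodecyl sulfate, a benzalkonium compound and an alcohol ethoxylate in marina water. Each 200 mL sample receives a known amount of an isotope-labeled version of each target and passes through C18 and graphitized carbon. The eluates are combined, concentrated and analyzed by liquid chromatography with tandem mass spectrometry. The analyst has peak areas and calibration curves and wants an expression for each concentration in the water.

A dye's response to one surfactant class depends on which other classes share the tube. Anionics suppress cationic color, and cationics add to nonionic color. Because C18 and carbon partly separate these classes, colorimetry calls for assaying each eluate alone and summing afterwards.

These signals, however, come from a mass spectrometer. No dye has to bind, so that reason for keeping the eluates apart does not apply, and the ordinary calculation follows.

Let the sample contain an amount n of a target and an amount n_label of its labeled partner. The two cartridges together recover essentially the same fraction f of both. The two forms also experience nearly the same ionization efficiency k. Their peak areas are therefore proportional to kfn and kfn_label. Taking the ratio cancels k and f, leaving R = b × n/n_label, where b is the relative response from calibration.

Rearranging gives a water concentration of R × n_label/(b × V_sample). The analyst can use the combined extract as planned, with routine checks of blanks and internal standard signals.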